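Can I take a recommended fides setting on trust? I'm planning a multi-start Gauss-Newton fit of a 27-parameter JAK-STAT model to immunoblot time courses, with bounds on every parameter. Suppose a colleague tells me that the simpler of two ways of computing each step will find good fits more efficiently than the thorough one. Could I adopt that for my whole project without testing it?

Adopt it, but do test it once. Your colleague means the two-dimensional solver, which picks the best trust-region step in the plane containing the gradient and the Newton direction. On bounded, poorly identifiable biochemical ODE models in fides with Gauss-Newton, it usually reaches the best fit more often per gradient evaluation than the exact solver. That remains true when you charge nothing for the exact solver's extra algebra.

Still, about a quarter of models don't show that advantage, an occasional one favors exact solving by as much as threefold, and different labs get different rankings. That is too much to ignore for a whole project.

Save roughly 100 starting vectors and feed them to each solver under matching settings. Call a run successful if its negative log-likelihood ends within two units of the lowest from either solver, and extend the list if successes are scarce. Look at each solver's count, then divide it by all the gradient evaluations that solver used. Follow your colleague's advice unless the exact solver comes out plainly better.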